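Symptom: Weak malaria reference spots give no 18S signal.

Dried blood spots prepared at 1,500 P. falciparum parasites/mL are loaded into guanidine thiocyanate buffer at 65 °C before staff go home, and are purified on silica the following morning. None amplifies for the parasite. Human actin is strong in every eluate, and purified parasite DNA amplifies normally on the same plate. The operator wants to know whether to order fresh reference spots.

Suspect the incubation first. Scarce parasite DNA can become undetectable after a night in hot guanidine thiocyanate, even as the human signal strengthens, so actin cannot vouch for this extraction. Take three unused spots from the same lot, lyse for one hour at 65 °C, purify without pausing, and test 18S in duplicate. If the signal returns, cap lysis at two hours and re-extract earlier negatives from fresh spots. Evidence is thin on when the loss starts, so assess any timing change by the parasite Ct.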